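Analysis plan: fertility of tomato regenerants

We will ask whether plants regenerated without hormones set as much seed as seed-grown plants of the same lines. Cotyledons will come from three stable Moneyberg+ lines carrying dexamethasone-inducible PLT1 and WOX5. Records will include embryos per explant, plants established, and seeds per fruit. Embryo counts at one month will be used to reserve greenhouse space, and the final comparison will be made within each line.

Fertility can be measured only if embryos mature, so induction will use alginate beads. Dexamethasone at 10 µM throughout the medium gives abundant globular structures that arrest, which could leave the regenerant group empty. Local delivery gives fewer embryos, but they can develop into plants.

We will drop 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride. Beads will equilibrate for over an hour in liquid Murashige and Skoog medium (vitamins, 20 g/l sucrose, 0.5 g/l MES, pH 5.8), then in that medium with 10 µM dexamethasone. Two hours of loading and one bead per explant are provisional choices. Beads will sit on the adaxial surface of young cotyledons, on medium free of hormones and inducer.

The interim measure, from about four weeks, will be cotyledonary embryos per explant. Globular structures will be excluded because they overstate the supply of plants. Seeds per fruit will be averaged for each plant before comparison. We will book space from the cotyledonary count and schedule for shoots at roughly eleven weeks.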